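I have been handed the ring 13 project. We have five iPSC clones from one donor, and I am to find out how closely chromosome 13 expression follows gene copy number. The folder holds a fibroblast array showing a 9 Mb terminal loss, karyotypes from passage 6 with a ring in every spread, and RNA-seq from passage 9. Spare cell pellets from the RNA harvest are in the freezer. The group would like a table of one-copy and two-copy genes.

I could fill in the table from the fibroblast array today, but it would describe cells we never sequenced. Sister chromatid exchange can leave rings interlocked or dicentric, and they then break, rearrange or vanish. The karyotypes do not settle this, because a ring that has lost a large segment still looks like a ring, and banding sees only dividing cells. I could end up calling much of chromosome 13 two-copy when it is nearer one.

What I need most is copy number for each clone at passage 9, so those pellets come first. No clone can vouch for its siblings.

1. I will run all five pellets on a copy-number array with SNP probes and compare each profile with the donor's.
2. I will convert each segment's log2 ratio L to mean copies, C = 2 × 2^L, using regions of known copy number to calibrate noise and compression. For a simple one-copy loss, the affected fraction is about f = 2 − C. An L of −0.4 would mean roughly 1.5 copies, or loss in half the cells.
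3. I will write "one" or "two" only where the segment fits within noise. Intermediate values will stay continuous, and gains will get their own flag.
4. I will check heterozygosity. Two copies with none along the whole chromosome would mean that the ring was lost and the normal homologue duplicated, restoring even the deleted tip. I will also scan the other chromosomes, especially for trisomy 12 or 17.
5. I will reread the metaphase counts for marker chromosomes, though finding none would not exclude fragmentation. Where the results conflict, the matched array decides bulk dosage.

I cannot predict how many clones have changed, since the evidence is too thin to give a rate. Wherever the array confirms the donor's breakpoints, I will use them. If a pellet fails, that clone's labels stay provisional. I will not infer them from expression, because that would make my dosage test circular.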